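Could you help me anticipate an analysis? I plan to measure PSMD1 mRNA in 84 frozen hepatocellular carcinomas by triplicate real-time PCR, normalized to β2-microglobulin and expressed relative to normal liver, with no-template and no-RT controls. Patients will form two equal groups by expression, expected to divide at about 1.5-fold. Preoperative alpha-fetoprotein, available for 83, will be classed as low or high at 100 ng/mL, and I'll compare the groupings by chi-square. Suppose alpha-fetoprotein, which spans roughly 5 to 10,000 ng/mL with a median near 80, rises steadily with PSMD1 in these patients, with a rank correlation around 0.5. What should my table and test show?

A chi-square test is built for independent counts in reasonably filled categories, and your material fits that. Each patient contributes once, PSMD1 is split evenly, and 100 ng/mL lies near the alpha-fetoprotein median, so all expected counts will be around 20. The long tail towards 10,000 ng/mL has no effect once values are classed.

One worry is that an arbitrary threshold could produce an association that vanishes at other cutoffs. That is a real danger when the cutoff is chosen after inspecting the results, or the relationship is confined to a narrow range. Yours is fixed beforehand and the rise is steady, so other reasonable cutoffs should show the same direction. Splitting costs some strength, reducing a rank correlation of 0.5 to a correlation of roughly 0.35 between the groupings, but that remains detectable with 83 patients.

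Relative PCR also relies on a stable reference, and β2-microglobulin can vary in liver tumours with inflammation and immune escape. To explain the association, it would have to fall systematically as alpha-fetoprotein rises, by an amount comparable to the PSMD1 differences. Nothing given indicates that, and if your supposed correlation describes the normalized values, the table is unchanged regardless. A second reference gene would simply strengthen the attribution to PSMD1.

You should see a clear positive association, with roughly 39 patients above 100 ng/mL and 44 below. As a rough expectation, the high-PSMD1 group will contain 27 with high and 15 with low alpha-fetoprotein, and the low-PSMD1 group 12 with high and 29 with low. That is about 64% against 29%, an odds ratio near 4, and a chi-square near 10 on one degree of freedom, with P around 0.001 to 0.002. Shifts of a few patients will move P noticeably, but your chance of reaching P below 0.05 is roughly 85 to 90%. Report the Spearman correlation alongside the table.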